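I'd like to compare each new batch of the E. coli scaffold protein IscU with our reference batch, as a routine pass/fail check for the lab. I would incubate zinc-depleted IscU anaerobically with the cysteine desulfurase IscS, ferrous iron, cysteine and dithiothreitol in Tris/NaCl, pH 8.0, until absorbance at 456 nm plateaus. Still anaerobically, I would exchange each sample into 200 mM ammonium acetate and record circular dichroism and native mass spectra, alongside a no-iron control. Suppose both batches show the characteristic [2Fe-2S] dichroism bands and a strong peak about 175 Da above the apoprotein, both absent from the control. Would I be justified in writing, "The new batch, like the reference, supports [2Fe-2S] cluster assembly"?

The sentence requires that the signals come from a [2Fe-2S] cluster, that the cluster sits on IscU, and that it formed during the incubation.

Absorbance at 456 nm would be weak evidence by itself, since iron, sulfide and dithiothreitol can form coloured species without a scaffold. Here, however, it only indicates when to stop the reaction.

The mass shift is the next point to test. Two irons and two sulfurs total about 176 Da, consistent with the observed shift once displaced protons are allowed for. A mass alone could reflect a combination of metal and sulfur adducts. Zinc depletion and the no-iron control argue against zinc or persulfides alone, although not against iron-containing adducts. Those adducts would not, however, give the characteristic [2Fe-2S] dichroism bands, which require a cluster in a chiral protein environment. Free iron sulfide would not give them either.

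Could the bands belong to another protein? The pyridoxal phosphate of IscS contributes visible dichroism, but it is also present in the control, as any preloaded contaminant would be. The mass spectrum also places the added mass on IscU itself. The absence of both signals without iron likewise excludes a cluster carried through purification.

Buffer exchange and ionization could damage a labile cluster, but the samples are exchanged anaerobically, and such losses would tend to cause a false failure. Dichroism is recorded in solution after the same exchange, so the cluster cannot be merely an electrospray product.

The last issue is the scope of the claim. Dithiothreitol can release sulfide from IscS, so assembly need not follow the physiological route, and a plateau measurement could conceal a slower batch. The sentence claims neither a mechanism nor equal rates or yields, however. It says only that both batches support assembly, and clear bands with a strong holoprotein peak are adequate for that pass/fail judgement.

Given those results, the statement "The new batch, like the reference, supports [2Fe-2S] cluster assembly" is justified, and the check can be used as planned.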